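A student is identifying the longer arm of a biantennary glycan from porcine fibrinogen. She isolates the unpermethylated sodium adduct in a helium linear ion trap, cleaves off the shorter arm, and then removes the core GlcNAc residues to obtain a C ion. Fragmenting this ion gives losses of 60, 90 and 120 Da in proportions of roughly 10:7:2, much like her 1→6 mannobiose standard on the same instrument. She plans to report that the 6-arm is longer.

Question 1. When would an unbranched standard be the wrong reference for such a fragment?

It misleads when the last cleavage takes the 3-arm off a 3,6-branched mannose. The 1→6 pattern then moves from about 5:3.5:1 to about 4:6:1, and its leading 90 Da loss can be mistaken for a 1→3 linkage or a mixture. Reversing the cleavage order exposes that effect.

Question 2. Does that concern apply to her ion?

It does not, because she removed the arm first and the core last. An ion made that way fragments like one that was never branched. Her mannobiose is the right comparison, and it also checks these empirical ratios on her own trap.

Question 3. What should she report?

She should report a longer 6-arm, as planned. Her proportions reduce to 5:3.5:1, with a 90/60 ratio of 0.7. A 1→3 linkage would need a 90 Da loss at least fivefold above each of the others. Nothing suggests a mixture, although this measurement cannot exclude a minor isomer.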